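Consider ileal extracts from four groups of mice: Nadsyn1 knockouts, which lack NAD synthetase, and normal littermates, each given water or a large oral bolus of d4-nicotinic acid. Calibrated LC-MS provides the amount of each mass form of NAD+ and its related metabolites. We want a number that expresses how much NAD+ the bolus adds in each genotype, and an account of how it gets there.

Start with what contributes to the measurement. Let B be the baseline pool, R the net addition that retains the tracer's ring, and X the net addition through base exchange. In that exchange, BST1 converts nicotinic acid riboside (NAR) to nicotinamide riboside (NR):

d4-NAR + unlabeled nicotinamide → unlabeled NR + d4-nicotinic acid

NR reaches NAD+ independently of synthetase. If nicotinamide stays unlabeled and baseline turnover is ignored, dosed tissue contains R labeled and B + X unlabeled, while control tissue contains B. Defining Δ as mean(dosed) − mean(water) gives:

Δlabeled ≈ R

ΔM+0 ≈ X

Δtotal ≈ R + X

Deleting synthetase pushes R toward zero but leaves X possible. Counting label measures only R, so the number we want is Δtotal.

To obtain it, correct for natural abundance, sum M+0 through M+4 per tissue mass, and estimate all three differences with confidence intervals within each genotype.

Reduced consumption would also increase M+0. Therefore, interpret a positive Δtotal ≈ ΔM+0 as support for exchange only when labeled NAR and unlabeled NR rise too. X may be small at dietary doses, because BST1 needs millimolar NAR to work efficiently.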